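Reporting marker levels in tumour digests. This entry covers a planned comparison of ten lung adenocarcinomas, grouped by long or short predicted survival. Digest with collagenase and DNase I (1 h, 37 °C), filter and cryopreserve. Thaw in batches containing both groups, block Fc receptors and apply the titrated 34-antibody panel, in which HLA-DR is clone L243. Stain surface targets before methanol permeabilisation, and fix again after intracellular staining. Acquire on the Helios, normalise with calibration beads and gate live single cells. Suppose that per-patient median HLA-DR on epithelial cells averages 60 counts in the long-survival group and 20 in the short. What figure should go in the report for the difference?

Clone L243 recognises a conformational epitope on the assembled HLA-DR αβ dimer, so its binding depends on the protein remaining properly folded. Methanol denatures proteins, which raises the question of whether these counts reflect how much HLA-DR was present or how much epitope survived processing.

For that to distort the comparison, the epitope would have to be damaged before the antibody bound, or bound antibody would have to be lost more heavily from one group. Here, surface staining comes before methanol, so L243 meets the native protein. Bound metal-tagged antibodies generally stay in place through the usual fixation and permeabilisation, and the tags themselves tolerate methanol. Any modest loss should be proportionally similar in both groups, because they share batches and handling, and it would largely cancel in a ratio. The choice of clone therefore gives no reason to adjust or withhold the result.

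Report a threefold higher surface HLA-DR signal on epithelial cells in the long predicted survival group: 60 versus 20 counts, an absolute difference of 40. Equivalently, the short-survival group is about 67% lower. Calculate this ratio from the bead-normalised counts on the linear scale, since a ratio of arcsinh-transformed values is not a fold change.

The patient is the unit of replication, so plot all ten medians and state the number in each group. Derive a confidence interval and any significance test from those ten values, as the two group averages alone cannot supply either.

Suitable wording is: “Per-patient median surface HLA-DR signal on live epithelial cells was, on average, 3.0-fold higher in tumours from patients with long predicted survival than in those from patients with short predicted survival (60 versus 20 bead-normalised counts; ten patients in total).”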